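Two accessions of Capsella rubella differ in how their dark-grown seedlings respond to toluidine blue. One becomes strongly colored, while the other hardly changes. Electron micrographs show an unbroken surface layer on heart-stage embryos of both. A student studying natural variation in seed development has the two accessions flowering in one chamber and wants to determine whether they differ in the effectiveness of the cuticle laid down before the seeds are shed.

Color records permeability at the moment of dipping. Seedling color therefore reflects both the original barrier and anything that happened during later growth. To isolate the first, one must stain before germination.

Embryo color, in turn, reflects immaturity, injury and true defects. An unbroken layer can still leak: Arabidopsis only starts sealing around mid torpedo. To remove immaturity, tag opening flowers, stain successive ages of the pale accession, and choose fully expanded, undried embryos that resist dye. This series also checks whether the Arabidopsis conditions transfer to Capsella, which cannot be assumed. Harvest both accessions in parallel and verify equal stages.

To remove injury, dissect carefully, discard wounded embryos, and move the remainder in baskets. To equalize exposure, give all one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20, followed by five ample tap-water washes.

Compare stained fraction and area across many embryos against undyed controls, counting malformed ones apart. A remaining difference points to embryonic permeability to this dye. Equally pale embryos suggest that the accessions diverge later.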